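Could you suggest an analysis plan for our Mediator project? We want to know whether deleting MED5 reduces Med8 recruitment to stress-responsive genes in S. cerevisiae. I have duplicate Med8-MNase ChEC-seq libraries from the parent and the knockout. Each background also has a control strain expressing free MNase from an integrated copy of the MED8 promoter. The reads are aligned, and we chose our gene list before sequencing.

Your control enzyme is expressed from a Pol II promoter, and you have mutated a Pol II coactivator. The knockout could therefore change how much free MNase is made and how it cuts, which depth scaling need not correct. Dividing by a control signal that rose k-fold would lower log2 enrichment by log2(k) with no change in recruitment.

Blot for both MNase proteins in both backgrounds and superimpose the scaled control tracks. If either comparison shows a difference, proceed as follows.

1. Sum the 500 bp upstream of each transcription start site, respecting strand, to get U.
2. Sum the 500 bp centered on that gene's transcription end site in the same library to get T. This open region shares the digestion conditions but should lack Mediator.
3. Convert to counts per million, average concordant duplicates, and drop genes whose low T makes ratios unstable.
4. Compute E = log2(U/T) and D = E(knockout) − E(parent).
5. Compare E across your stress genes with a Wilcoxon rank-sum test.
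6. Plot free-MNase E alongside, without subtracting it. If it shifts as much as Med8 does, do not claim altered binding.

Validation of this approach is limited, so confirm the main result by ChIP.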